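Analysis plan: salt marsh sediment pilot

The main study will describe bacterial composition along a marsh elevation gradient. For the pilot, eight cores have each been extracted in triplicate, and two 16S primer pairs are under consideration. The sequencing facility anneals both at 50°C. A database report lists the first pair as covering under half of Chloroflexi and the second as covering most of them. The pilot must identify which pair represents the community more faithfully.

Annealing at 50°C may be permissive enough for many templates scored as misses to amplify well. Coverage only counts database entries that pass a cutoff, whereas a group's read share rises whenever it amplifies better than the sample average. The first pair could therefore return too many Chloroflexi as well as too few, and all comparisons will be two-sided.

Predictions. We will score both pairs against a current database by total mismatch count and by PrimerProspector's weighted score. We will later check which follows the reads more closely, since the simpler count may do so. Neither will be used alone to exclude a pair.

Sequencing. Every extract will be amplified with both pairs under the facility's production protocol.

Reference measurements. The same extracts will undergo qPCR for Chloroflexi, other flagged or dominant groups, and total bacteria by two assays. Each assay will have a plasmid standard curve and checks of efficiency and melting behaviour. A group's qPCR share will be its copies divided by total bacterial copies.

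Primary analysis. We will calculate R = read share / qPCR share for each group, extract and pair. Departures above or below 1 that exceed replicate variation will count as disagreement. Groups will be interpreted together, because an excess in one creates apparent deficits elsewhere. We will also report the rank correlation across groups.

Product lengths. Reads from every length peak will be classified before a size window is fixed, as tight selection could remove the shorter V3 products of many Alphaproteobacteria.

Decision. We will weigh qPCR agreement together with richness at equal depth, reproducibility and a low organelle fraction.

Limits. Because qPCR is also primer dependent, disagreements affecting the choice will be checked by shotgun sequencing. Little is known about how often predictions reverse, and 3′ mismatches may still cause losses. We will derive no correction factors and will retest if annealing becomes stricter.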